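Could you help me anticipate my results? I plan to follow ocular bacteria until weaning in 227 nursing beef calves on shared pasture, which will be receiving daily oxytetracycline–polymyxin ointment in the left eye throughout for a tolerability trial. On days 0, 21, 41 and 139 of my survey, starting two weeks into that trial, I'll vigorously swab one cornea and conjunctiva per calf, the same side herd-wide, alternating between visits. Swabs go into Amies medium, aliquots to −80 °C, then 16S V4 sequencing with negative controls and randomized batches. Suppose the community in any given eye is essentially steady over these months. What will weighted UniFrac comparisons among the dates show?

If each eye's community is steady, you would expect samples from the four dates to overlap, with small weighted UniFrac distances within each calf.

However, you are switching eyes between visits, and only the left receives antibiotics. Untreated left and right eyes would probably be similar enough to interchange. Here, the left will already have had two weeks of daily oxytetracycline and polymyxin by day 0, which should suppress susceptible organisms, including Moraxella, and favour resistant ones. Weighted UniFrac responds strongly to such shifts in abundant lineages. Because the whole herd switches sides together, the difference will not average out, and randomized batches cannot remove it.

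Expect days 0 and 41 to group together and days 21 and 139 to form a second group, probably with a significant date effect despite no change in either eye. That zigzag would reflect treated versus untreated eyes. To follow change over time, swab the right eye at every visit, or swab both and analyse them separately.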